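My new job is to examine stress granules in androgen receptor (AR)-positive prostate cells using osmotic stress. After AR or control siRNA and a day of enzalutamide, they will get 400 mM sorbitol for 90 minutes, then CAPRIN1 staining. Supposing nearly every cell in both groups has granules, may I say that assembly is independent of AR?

I would be declaring a process intact from an outcome with no room left to rise. Such outcomes can survive large losses upstream. Mice can perform memory tasks normally while many neurons in the relevant region lack a receptor's currents, possibly because the remainder suffice.

Making granules under heavy sorbitol may be an equally undemanding task. I could say that the cells can assemble them, but "independent" might bury a real contribution.

With arsenite, enzalutamide sensitizes cells to an otherwise ineffective 20 µM. AR knockdown then causes a lag at 30–60 minutes that is gone by about 75. It is undetectable above 100 µM, probably because strong stress bypasses the need for help. Sensitization extends to mild osmotic stress, though I can't assume the same lag. I'll dilute sorbitol to the lowest level giving clear granules with enzalutamide and none above background without it. Then I'll compare siRNAs at 30, 60 and 75 minutes, running enzalutamide plus 20 µM arsenite alongside as a benchmark.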